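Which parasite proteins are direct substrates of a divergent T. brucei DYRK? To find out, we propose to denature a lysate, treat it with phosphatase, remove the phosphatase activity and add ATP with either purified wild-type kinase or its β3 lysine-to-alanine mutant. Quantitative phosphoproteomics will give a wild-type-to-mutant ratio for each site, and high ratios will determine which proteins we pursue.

First assay the control against wild type and a mock purification, with blot-matched enzyme, linear kinetics and your planned ATP concentration.

A site's signal is background B plus kinase contribution S. A control retaining fraction f therefore gives the ratio (B + S)/(B + fS), at most 1/f. One T. brucei DYRK's lysine mutant has f near 0.5 on a generic substrate, despite its knockout-like phenotype. If that carries over to lysate proteins, ratios cannot exceed about two.

So require f near zero, screening catalytic-aspartate and activation-loop mutants if necessary, and use a well-expressed mutant measuring near mock.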